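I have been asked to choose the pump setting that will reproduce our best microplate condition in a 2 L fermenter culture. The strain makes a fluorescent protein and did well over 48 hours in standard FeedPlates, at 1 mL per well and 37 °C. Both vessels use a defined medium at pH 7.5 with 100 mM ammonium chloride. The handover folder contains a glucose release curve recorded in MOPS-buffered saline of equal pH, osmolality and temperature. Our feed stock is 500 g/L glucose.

The pump setting will inherit any error in the plate's rate, and that saline lacks ammonium. Standard silicone delivers only about half as much measurable glucose once ammonium reaches roughly 20 mM. Scaling the folder's curve would feed the fermenter about twice as fast as the wells. I need a new curve first.

1. I will fill the same plate type with our sterile medium, including all its ammonium chloride, and incubate it as in the screen. At times spanning 48 hours, I will assay three separate wells, correcting volumes for evaporation by weighing.

2. I will fit glucose mass against time as m = v × t + m0, excluding the saturating region above about 13 mg. The intercept m0 is the early burst and must stay out of the continuous rate v.

3. If we need to cover other screening conditions, I will vary pH, osmolality, temperature and ammonium singly around this reference. Each change gives a rate v_i to set against the reference rate v_ref.

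4. I can then multiply the ratios: m = v_ref × Π(v_i / v_ref) × t + m0.

5. I will test those predictions on combinations kept out of the fit, looking for agreement within the 10% well-to-well tolerance. Any acidic, ammonium-free condition needs direct measurement, since those factors may interact.

6. With cells present, I will verify that residual glucose is near zero and oxygen transfer settles to a low plateau after the batch phase.

The pump flow is then v × (fermenter volume / well volume) / stock concentration. If v proves to be 0.1 mg/h, that means 0.1 × 2000 / 500 = 0.4 mL/h. The pump itself needs no ammonium correction.

This matches assayable glucose only. The missing portion may become reaction products with ammonia, and whether cells can use those is unknown.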